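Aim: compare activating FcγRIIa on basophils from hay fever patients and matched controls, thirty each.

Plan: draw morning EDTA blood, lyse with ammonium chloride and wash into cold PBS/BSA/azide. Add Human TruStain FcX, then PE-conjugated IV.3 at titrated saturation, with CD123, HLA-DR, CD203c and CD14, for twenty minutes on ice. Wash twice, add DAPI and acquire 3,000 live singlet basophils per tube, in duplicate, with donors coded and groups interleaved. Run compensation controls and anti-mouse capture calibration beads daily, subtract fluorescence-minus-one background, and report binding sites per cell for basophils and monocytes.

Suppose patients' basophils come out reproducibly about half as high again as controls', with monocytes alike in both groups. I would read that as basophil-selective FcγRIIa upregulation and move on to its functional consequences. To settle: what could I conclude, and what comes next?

The interpretation depends on what contributes to PE signal on a basophil, since the beads convert fluorescence into bound antibody without identifying its target. Plasmacytoid dendritic cells share bright CD123, but HLA-DR and CD203c should exclude them. Adherent platelets carry FcγRIIa, although EDTA and washing should disrupt most calcium-dependent attachment. Cold handling limits activation and internalization, and the Fc block should reduce capture of IV.3 through its Fc portion. None of these looks like a strong explanation for your difference.

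Receptor specificity is harder to dismiss. IV.3 strongly prefers FcγRIIa, but inhibitory FcγRIIb has a very similar extracellular region and can bind it weakly, particularly at high antibody concentrations, although results on this differ between laboratories. That hardly matters on monocytes, where IIa dominates. Basophils carry abundant IIb and little IIa, so even weak cross-recognition at saturation could supply a substantial share of their signal. An IgG-based block cannot be assumed to prevent binding through the antigen-combining site, and fluorescence-minus-one subtraction cannot reveal it because that tube contains no IV.3.

Increased IIb in patients could therefore produce exactly your pattern, with basophils rising and monocytes unchanged. Genuine IIa upregulation could too, but the two would send your functional work in opposite directions. Reproducibility does not distinguish them.

I would conclude that patients' basophils bind more IV.3, with the responsible receptor still unresolved. I am confident the ambiguity deserves testing, though unsure how much signal IIb contributes. Before functional work, I would add one check in a subset of both groups: repeat the staining with and without preblocking by an Fc-silent, IIb-selective antibody such as 2B6, confirming on cells expressing each receptor alone that it blocks IIb and spares IIa staining. If the patient excess persists, IIa upregulation becomes a well-supported reading and you can proceed. If it collapses, pursue IIb instead.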